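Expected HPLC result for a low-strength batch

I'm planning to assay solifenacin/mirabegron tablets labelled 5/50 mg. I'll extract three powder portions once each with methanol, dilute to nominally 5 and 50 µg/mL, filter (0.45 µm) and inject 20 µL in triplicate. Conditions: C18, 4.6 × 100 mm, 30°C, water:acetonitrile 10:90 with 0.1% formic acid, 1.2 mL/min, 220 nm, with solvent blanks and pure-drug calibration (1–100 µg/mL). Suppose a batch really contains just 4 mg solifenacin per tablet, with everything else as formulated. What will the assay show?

Your tablet extracts contain excipients that the standards and blanks lack, so any effect of these would not cancel. To hide the shortfall, though, they would have to add the equivalent of 1 µg/mL solifenacin, a quarter of its true peak. The usual sugars, starch, cellulose ethers, polyethylene glycols and stearate absorb weakly at 220 nm or barely dissolve in methanol, and an antioxidant such as BHT is present only in traces. Both drugs dissolve well in methanol, so a thorough extraction of fine powder should also lose little. I would roughly expect a few percent of bias, well short of the 20% deficit.

The other consideration is that 90% acetonitrile may elute both protonated drugs early, with mirabegron in more than tenfold excess. Overlap would spoil the small peak, but retention of these bases depends strongly on the column's silanols, and your standards will reveal this directly. Check that a 5/50 µg/mL mixture is resolved and clear of the solvent front, and reduce the acetonitrile if it is not.

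With the peaks resolved, expect about 4 µg/mL solifenacin, corresponding to 4 mg per tablet or 80% of label, provided that you calibrate on the same salt basis as the label. Mirabegron should read about 50 µg/mL, or 100%. The batch will show as low in solifenacin.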